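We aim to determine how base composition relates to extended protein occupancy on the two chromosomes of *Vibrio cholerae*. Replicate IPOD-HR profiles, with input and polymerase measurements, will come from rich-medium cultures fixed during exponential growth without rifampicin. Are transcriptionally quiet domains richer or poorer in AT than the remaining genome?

The usual analysis would call enriched domains and compare them with everything else, but that can put the AT-rich quiet domains into the background. In at least one strain cultured this way, positive domains are GC-richer, while a second quiet class is AT-richer, frequently overlaps H-NS sites and scores negative. Positive calls alone would then suggest that quiet domains are generally GC-rich.

**Domain sets.** We will call extended domains in both directions. The sets will not be pooled, as opposing compositions could cancel.

**Screening.** Beginning at known silenced islands, we will inspect each replicate's signal prior to polymerase subtraction, with input and polymerase alongside. Negative domains will count as silencing candidates only where depletion is reproducible, input coverage is good and polymerase is scarce.

**Test.** For each class, we will calculate its AT fraction minus that of DNA outside both classes. The null distribution will come from 1,000 positional permutations that conserve domain number and length and avoid the other class.

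We will report two composition contrasts per chromosome, one for each sign.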